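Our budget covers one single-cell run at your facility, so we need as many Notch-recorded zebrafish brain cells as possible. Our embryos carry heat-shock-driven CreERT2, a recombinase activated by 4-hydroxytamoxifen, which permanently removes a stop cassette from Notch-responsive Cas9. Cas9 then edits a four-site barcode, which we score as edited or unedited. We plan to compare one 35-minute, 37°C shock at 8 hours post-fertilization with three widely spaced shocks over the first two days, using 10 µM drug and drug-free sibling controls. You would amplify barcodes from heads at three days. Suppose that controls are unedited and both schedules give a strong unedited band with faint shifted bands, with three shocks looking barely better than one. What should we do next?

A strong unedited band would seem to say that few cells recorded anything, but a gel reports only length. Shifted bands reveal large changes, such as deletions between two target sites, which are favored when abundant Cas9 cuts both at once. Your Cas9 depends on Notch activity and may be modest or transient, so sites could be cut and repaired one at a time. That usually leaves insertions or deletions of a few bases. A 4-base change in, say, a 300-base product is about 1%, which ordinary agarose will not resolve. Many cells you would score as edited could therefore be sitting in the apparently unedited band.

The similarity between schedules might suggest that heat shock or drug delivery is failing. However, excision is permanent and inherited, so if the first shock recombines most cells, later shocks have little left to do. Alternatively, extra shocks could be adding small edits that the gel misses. Both explanations are untested, though, and you need every recorded cell you can get. What if a shock opens only a short window in which a few cells recombine? Three windows might still yield faint bands, while many would steadily build up permanently converted cells.

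I could not tell that from your set-up alone. What has been observed experimentally is that widely spaced shocks add little, yet a long train of mild pulses in drug can edit most brain barcodes without noticeably increasing mortality. It rests on few animals, so your line needs its own trial.

We should try that before your single-cell run. Follow your first shock with overnight 10 µM drug, then at 24 hours transfer each embryo to a PCR tube holding 100 µl at the same concentration. Alternate 25 minutes at 37°C with 45 minutes at 28.5°C sixteen times, renewing the drug after four cycles. We will sequence their amplicons alongside single-shock and drug-free siblings to catch small edits, while you track survival for six days. I am moderately confident that pulsing will win.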